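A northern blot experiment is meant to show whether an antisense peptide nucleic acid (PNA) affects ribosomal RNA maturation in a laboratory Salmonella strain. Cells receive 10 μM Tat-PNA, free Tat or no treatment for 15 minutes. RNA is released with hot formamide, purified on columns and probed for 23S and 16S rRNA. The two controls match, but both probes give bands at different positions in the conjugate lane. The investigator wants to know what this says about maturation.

Repeat the extraction with mild lysozyme lysis on cells given the intact conjugate, and add a scrambled Tat-PNA control, before drawing any conclusion about maturation.

**Question 1. Why are the existing controls and cleanup insufficient?**

Exposure to Tat-PNA followed by hot formamide lysis can itself produce a large change in apparent rRNA size, and the change survives column purification. Free Tat does not reproduce it, so both controls can look perfect. A conjugate with another carrier, such as KFF or RXR, is no substitute either. Because a blot records where RNA ran in the gel, specific probes inherit any migration artifact.

**Question 2. How should the repeat be carried out?**

Prepare untreated, free Tat, targeting and scrambled cultures, allowing roughly five million cells per extraction. End treatment with RNAprotect Bacteria and halve each culture. After 10 minutes, centrifuge for 20 minutes at 4°C and about 21,000 × g.

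Lyse one half in formamide as before. Suspend the other in TE (pH 8.0) containing 0.5 mg/mL lysozyme for 5 minutes at room temperature, with three short vortexes. Mix in 3.5 volumes of RLT buffer, followed by 1.5 times the resulting volume of absolute ethanol. Use miRNeasy columns for both halves so that the comparison isolates lysis.

Before blotting again, separate equal amounts (60–100 ng) on 6% polyacrylamide with 7 M urea and visualize them with SYBR Gold.

**Question 3. How should the outcome be interpreted?**

If both conjugates move the bands after formamide and neither does after lysozyme, the extraction is responsible, and the lysozyme RNA should be used for the blot. A change confined to the targeting conjugate that persists with both methods deserves biological follow-up. Direction alone cannot decide the matter, because the artifact has been described only qualitatively, in one strain, and its mechanism has not been established.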